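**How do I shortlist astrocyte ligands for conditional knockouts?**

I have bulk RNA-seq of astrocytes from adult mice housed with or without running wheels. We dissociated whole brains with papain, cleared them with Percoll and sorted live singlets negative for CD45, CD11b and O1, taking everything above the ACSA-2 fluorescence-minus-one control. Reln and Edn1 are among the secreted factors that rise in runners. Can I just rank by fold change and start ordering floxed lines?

**Best answer**

Ranking by fold change is the standard route, but it assumes astrocytes made all that RNA. Your gate includes ACSA-2-intermediate events, which contribute both neuronal and endothelial transcripts. Neurons express Reln and endothelium expresses Edn1, so you could knock out either gene in the wrong cell type.

Your exclusion antibodies target neither source. Poor neuron survival is no protection either, because fragments lacking nuclei can pass a viability gate.

Reopen the cytometry files and split the collected events into high and intermediate populations, guided by their distinct forward and side scatter. For each mouse, divide intermediate events by all collected events. Plot that fraction against housing group, your candidates, and log2 transcripts per million for Snap25, Syt1, Pecam1 and Tie1. Candidates that follow the fraction or those markers may reflect sort composition.

Before buying mice, retest by qPCR in fresh high-only sorts, where both marker sets should be very low. There is no established contamination percentage to subtract. Strict gating may also lose dim astrocytes, so check any valuable candidate that disappears by in situ hybridization.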